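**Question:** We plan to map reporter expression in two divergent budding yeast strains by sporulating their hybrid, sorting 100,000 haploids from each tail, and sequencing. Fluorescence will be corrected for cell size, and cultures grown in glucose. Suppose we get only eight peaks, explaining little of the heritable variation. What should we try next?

**Best answer:** Many would fear that you were merely sorting big cells from small, but your size correction covers that.

I'd look at what gets added together. Linked alleles are selected as a package, and any aggregate can look quiet while its members change sharply. In kidney cells lacking Rac1, for instance, the contraction regulator RhoA is overactive just before division, yet extracts mixing all phases can look normal.

Your chromosome segments resemble those extracts, except that their members can actively oppose each other. A segment with one up allele and one down allele barely shifts, so eight could be a serious undercount.

Try more meioses before more sorting. Cancellation probably hides many loci, so breaking up segments can raise the count as well as the resolution, whereas extra sorts mostly heighten existing peaks. Return to unsorted spores, mate them randomly in bulk and sporulate, then repeat, keeping numbers large and applying no selection. Only then sort your tails. Experience varies between labs, so check that new peaks appear at a matched false discovery rate and recur in an independent replicate.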